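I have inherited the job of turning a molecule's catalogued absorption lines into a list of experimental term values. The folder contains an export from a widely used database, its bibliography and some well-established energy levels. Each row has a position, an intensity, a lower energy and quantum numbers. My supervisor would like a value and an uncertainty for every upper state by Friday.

My first thought is to group by upper state and take the median of E″ + ν. But what tells me upper J? Only the branch letter combined with lower J. That letter can be wrong while the rest of the row is right, and if many rows are affected, a median may land on a neighbouring level. Clipping outliers could then discard the correct lines.

So I need to recognise each line without its upper rotational labels. I'll follow the reference codes to the parent list and match on exact lower state, position and intensity. I'll start with 0.005 cm⁻¹ and a factor of two, at a common temperature and abundance, and see whether other tolerances change the pairs.

Wherever the upper labels differ, the established levels can decide which allowed J′ fits E″ + ν. I'll check my parser, store the corrected branch and parity in new columns, and group on those, using empirical positions only.

This fault isn't known to be general. If I find almost no disagreements, my original grouping will do.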